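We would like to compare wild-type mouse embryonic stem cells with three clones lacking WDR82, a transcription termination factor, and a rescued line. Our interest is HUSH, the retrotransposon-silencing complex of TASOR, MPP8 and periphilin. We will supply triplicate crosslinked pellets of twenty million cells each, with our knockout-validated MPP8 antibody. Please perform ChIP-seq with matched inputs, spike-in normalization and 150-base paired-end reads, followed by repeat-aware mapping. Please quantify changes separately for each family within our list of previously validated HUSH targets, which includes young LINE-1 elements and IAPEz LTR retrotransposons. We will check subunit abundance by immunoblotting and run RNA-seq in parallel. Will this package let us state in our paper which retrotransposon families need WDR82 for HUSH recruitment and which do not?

Your design can measure where MPP8 sits, so the question is how faithfully that reports HUSH. Knockout validation shows that the antibody recognizes MPP8, but some MPP8 works without TASOR. It also joins a related complex built around TASOR2, and its chromodomain binds H3K9me3 directly.

A small TASOR-free pool would hardly matter if it were spread evenly. However, IAPEz elements carry dense H3K9me3, deposited through KAP1 and SETDB1 largely independently of HUSH, and could concentrate that pool. If losing WDR82 released HUSH from its targets, MPP8 might fall at young LINE-1s yet persist at IAPEz, or even accumulate there. You would then call IAPEz recruitment WDR82-independent although TASOR had left. Prior validation of these targets does not establish what holds MPP8 there in a mutant, and neither normal immunoblots nor rescue would expose the error. RNA-seq could miss it too, because KAP1 can keep IAPEz silent.

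Mapping worries me less. Young copies often cannot be distinguished with 150-base pairs, but a read shared among copies usually still identifies its family, which is your unit of comparison. Normalization is also covered, since spike-ins preserve a global loss and matched inputs account for copy number. Likewise, an accident of cloning is unlikely to recur in three clones and reverse on rescue.

As it stands, the package supports a statement about which families need WDR82 for MPP8 occupancy, but it risks misclassifying those that appear not to need it for HUSH. I am confident of that ambiguity, though unsure how much TASOR-free binding you will find. Add ChIP-seq for TASOR, using a knockout-validated antibody and extra pellets from the same lines. Call a family dependent when both subunits fall and return on rescue, and say that HUSH occupancy persists without WDR82 only when both remain, with confidence intervals excluding a meaningful loss. Where MPP8 stays and TASOR goes, report MPP8 retention without intact HUSH.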